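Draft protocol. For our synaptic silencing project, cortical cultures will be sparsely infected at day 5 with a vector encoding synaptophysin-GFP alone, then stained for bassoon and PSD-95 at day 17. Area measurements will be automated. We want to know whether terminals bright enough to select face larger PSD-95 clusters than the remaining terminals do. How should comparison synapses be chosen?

Comments. Observer bias in sizing is covered by the automation.

Sorting by a detection limit can misplace weak positives, as when demanding measurable particles rejects vaccine candidates that immunize well. With tetanus toxin, invisibly silenced terminals dilute neighbor controls, making reporter-only sister cultures necessary. That error requires a hidden state for the label to miss. This vector carries no toxin, and visibility itself defines the groups, so ordinary neighbors will serve.

1. Fix one GFP threshold for all images.
2. Pair each positive terminal with a bassoon-positive, GFP-negative neighbor on the same dendrite.
3. Average the paired differences in PSD-95 area for each coverslip.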